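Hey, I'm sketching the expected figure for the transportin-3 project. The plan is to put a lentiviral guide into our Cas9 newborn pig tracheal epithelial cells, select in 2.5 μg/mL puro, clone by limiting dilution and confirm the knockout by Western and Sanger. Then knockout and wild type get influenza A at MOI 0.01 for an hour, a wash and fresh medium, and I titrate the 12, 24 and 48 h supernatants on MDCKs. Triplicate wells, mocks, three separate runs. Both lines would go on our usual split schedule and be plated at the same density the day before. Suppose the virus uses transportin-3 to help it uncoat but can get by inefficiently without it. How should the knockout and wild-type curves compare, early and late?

The final titer counts virus that has entered, uncoated, replicated, budded and remained infectious until sampling. Both lines should bind and internalize the inoculum similarly, and the wash removes most of the remainder. In the knockout, more incoming particles would stall at uncoating and be degraded, so fewer cells would start producing virus, or would start later. At MOI 0.01, only about 1% of cells are initially infected at most, and this penalty recurs with each round of spread. The progeny then titrate normally because MDCKs have their own transportin-3.

Poor cell health could also reduce output. However, a clone that survives selection, expands and keeps to the usual split schedule is unlikely to be severely compromised. Equal plating the day before leaves little time for cell numbers to diverge. A difference of roughly 20% in producing cells would shift yield by about 0.1 log, far short of a tenfold gap. The mocks would reveal substantial cell loss, and re-expressing transportin-3 would tie the phenotype to the gene.

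Released virus must also have its hemagglutinin cleaved to infect the next cell. Unless the strain is activated adequately by these cells, the fresh medium should be the usual serum-free infection medium with TPCK-trypsin. This requirement applies to both lines and determines how much spread occurs, without reversing their order.

The figure should show the knockout curve below wild type and shifted later, but still rising. Expect a modest gap at 12 h and a clearer one around 24 h, with about one log as a rough sketching value. By 48 h, wild type will probably be leveling off as it exhausts its cells and released virus decays, so the knockout may narrow the gap while likely remaining lower. Late convergence would still fit a helpful but nonessential role, although placing the defect at uncoating requires a separate entry assay.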